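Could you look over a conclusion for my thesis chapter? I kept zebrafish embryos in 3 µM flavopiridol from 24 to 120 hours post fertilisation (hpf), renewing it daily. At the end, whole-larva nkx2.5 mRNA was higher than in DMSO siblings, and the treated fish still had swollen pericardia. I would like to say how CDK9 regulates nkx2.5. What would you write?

Most people would write that CDK9 represses nkx2.5, but your sample cannot show that. Even with renewed drug, phosphorylation of CDK9's target, polymerase II Ser2, can be normal again by 96 hpf. Cdk9 protein can climb meanwhile, and gata4 can end up elevated after an initial fall. The swelling could reflect earlier damage. Evidence for this recovery is limited, so test it in your fish.

1. Add an early collection at about 28 hpf, which matters most. Take RNA and protein from both groups then, and daily from 48 to 120 hpf.
2. Probe for phospho-Ser2, total polymerase II, Cdk9 and a loading control. Express normalised phospho-Ser2 as a fraction of the same-age DMSO value.
3. Judge nkx2.5 at the first time that fraction is clearly under one. Treat later reversals as possible rebound even if it stays low, as can happen within a day in human cancer cells given other CDK inhibitors.
4. Check the direction genetically and measure the protein lost.

Until then, write that nkx2.5 rose after prolonged exposure, that kinase activity may have recovered, and that the rise may be compensatory.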